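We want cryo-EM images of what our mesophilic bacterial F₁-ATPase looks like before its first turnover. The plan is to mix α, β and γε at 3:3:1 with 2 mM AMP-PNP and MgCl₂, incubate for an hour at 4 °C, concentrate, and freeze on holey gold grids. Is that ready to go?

You are counting on a substitution to stop activity while sparing construction. When both depend on one site, it can impair both. Similarly, mutations meant to remove drug binding from the channel ASIC3 may actually disrupt its gating.

Here you could image incomplete particles and mistake them for intermediates awaiting hydrolysis. The choice of analogue matters: AMP-PNP can give only α₂β₂γε where ADP or ATPγS gives a full ring, probably because the third αβ pair is especially sensitive to the nucleotide site. This isn't seen consistently across labs, so check before freezing.

Set up small ATP, ADP, ATPγS and AMP-PNP reactions, and take native mass spectra with nucleotide and magnesium still present. With ATP as your reference, choose a substitute that reaches about 378 kDa rather than 270, preferring ADP because ATPγS can turn over slowly.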